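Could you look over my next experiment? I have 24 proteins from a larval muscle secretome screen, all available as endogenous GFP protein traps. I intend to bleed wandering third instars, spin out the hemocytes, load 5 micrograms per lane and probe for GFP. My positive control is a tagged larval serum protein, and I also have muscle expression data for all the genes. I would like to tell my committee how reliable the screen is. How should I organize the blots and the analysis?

Your most useful addition is a panel of known circulating proteins. That serum protein is so abundant that it could appear on a blot that misses half or more of your true hits.

1. Obtain at least five established hemolymph proteins as comparable protein traps, spanning your candidates' abundance, size and processing. Get more if possible, because the miss rate is poorly established and you need your own estimate.

2. Bleed and blot all lines alike. Accept only reproducible bands of the right size that are absent from untagged larvae and exceed leakage from an intracellular GFP line.

3. Divide panel members detected by panel members tested, keeping the failures, and give a 95% Wilson interval. Fix the assay first if all fail.

4. Multiply that fraction by 24. Should half the panel appear, even a flawless screen would yield only about twelve confirmations. Far fewer would suggest false hits or an easier panel.

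5. Label blanks inconclusive. Before blaming low expression, compare transcript levels of detected and undetected lines with a Mann–Whitney test.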